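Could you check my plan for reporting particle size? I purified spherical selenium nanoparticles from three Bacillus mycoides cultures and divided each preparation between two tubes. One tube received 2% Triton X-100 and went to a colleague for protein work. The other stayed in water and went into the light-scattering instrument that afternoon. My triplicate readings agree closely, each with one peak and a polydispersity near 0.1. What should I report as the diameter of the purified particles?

Most people would average the readings, and that is right here. Extra care applies when the sized particles have met detergent. Triton strips less of their lipid-rich cap than boiling SDS but can aggregate them more, and SDS may also enlarge them. Laboratories' results are mixed, so such samples need their own separate composition and aggregation checks. Your sizing tubes, however, stayed in water. Average each culture's triplicates, then report the mean and standard deviation of those three values as the hydrodynamic diameter, along with the polydispersity.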